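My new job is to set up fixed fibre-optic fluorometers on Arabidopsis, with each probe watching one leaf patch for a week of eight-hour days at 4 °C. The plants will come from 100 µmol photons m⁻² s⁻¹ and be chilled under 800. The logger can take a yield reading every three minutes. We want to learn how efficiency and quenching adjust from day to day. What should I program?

Every yield reading is also a saturating pulse delivered to living tissue. Chilled Arabidopsis is reported to suffer substantial inhibition when measured more often than hourly. That's a preliminary observation with no known cause, and I don't know whether it holds for my probes' pulse settings. Still, three-minute logging could give me a detailed record of a patch altered by the logging, and I couldn't count on seeing that in the trace.

So my priority is a matched set of plants with no daytime pulses or dark periods. They need the same cold and light in the same week, since ΦPSII and Fv/Fm wander between runs. I need them even for hourly logging, which nobody has established as harmless.

My sequence will be as follows.

1. I'll step the light through 500 to 800 µmol photons m⁻² s⁻¹, allow 24 hours there at 21 °C, and log one warm baseline day before cooling.
2. I'll take Fo and Fm before every dawn in both sets, for Fv/Fm = (Fm − Fo)/Fm.
3. The monitored set gets F′ and Fm′ hourly in the light, giving ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1.
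4. If we want quenching components, I'll add two minutes of darkness and a second pulse for Fm″. The fast part is Fm/Fm′ − Fm/Fm″ and the slow part is Fm/Fm″ − 1. Two minutes is said to cover most fast relaxation, and longer darkness reportedly brings its own stress responses.
5. At the end I'll compare the sets on predawn Fv/Fm, a last ΦPSII reading and growth. For fluorescence, I'll use the monitored patch and an equivalent patch on each spared plant.

If the monitored set does worse, I'll try a longer interval and rerun the comparison. Anything faster must first pass the same test. For now, I'm setting the logger to sixty minutes.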